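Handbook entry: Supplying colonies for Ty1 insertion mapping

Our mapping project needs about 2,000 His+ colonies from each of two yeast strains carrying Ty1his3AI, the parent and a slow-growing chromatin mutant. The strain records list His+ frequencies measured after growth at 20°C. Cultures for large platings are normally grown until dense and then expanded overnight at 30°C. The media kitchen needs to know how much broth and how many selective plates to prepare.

Plan on large cultures harvested in mid-exponential phase, and omit the overnight expansion. Although each insertion is inherited, the share of cells that are His+ can shrink, so the customary routine may leave you far short of colonies.

1. Raise starters at 30°C to suppress new events. Seed independent flasks at about 5,000 cells/mL and move them to 20°C.
2. Use pilot growth curves to find a density at which both strains are clearly exponential, such as 10⁷ cells/mL. This choice matters greatly, because apparent rates can be roughly sixfold lower by early stationary phase.
3. Match doublings, g = log2(final viable density / initial viable density). Allow each strain its lag plus g times its doubling time, since the mutant will arrive later.
4. Size the order using cells needed = 2,000 / frequency. Use a recorded frequency only if it came from the same harvest conditions, and otherwise remeasure it. Divide cells needed by harvest density for broth volume, and by your usual cells per plate for plate number. Cover any shortfall with more volume.
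5. At the measured target density, plate immediately on histidine-free and rich media. The ratio of dilution-corrected counts gives the frequency. Label any fluctuation estimate an apparent rate, with phase and doublings, because it assumes equal fitness.
6. If expansion is unavoidable, plate one, three and ten times the calculated cell number, because more doublings bring more loss. Calibrate these rough brackets by measuring frequency before (f0) and after (f1). Retention per doubling is w = (f1/f0)^(1/g), and similar expansions should yield about f0 × w^g. Obtain this g from colony-forming units, since many stationary cells never divide again.
7. Before interpreting different yields as different mobility, confirm similar doublings, compare w between strains and repeat at a second density.

A fitness cost of Ty1 activity is the likely but unproven cause of the loss, whose size may differ in our strains.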